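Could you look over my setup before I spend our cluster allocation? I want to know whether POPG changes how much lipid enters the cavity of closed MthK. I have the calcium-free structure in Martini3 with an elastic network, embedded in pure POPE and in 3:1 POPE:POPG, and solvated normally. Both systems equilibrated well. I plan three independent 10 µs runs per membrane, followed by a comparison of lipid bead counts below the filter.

Add a version of each membrane in which water is kept out of the cavity. A closed hydrophobic pore may dewet atomistically yet stay full in Martini3, possibly because the network stops its walls rearranging. A wet cavity can admit little lipid and show a composition effect that disappears once it is dry.

Delete the cavity waters, then apply an inverted spherical flat-bottomed restraint to water only. In GROMACS, that means a negative radius, with every water's reference position at the centre of a ring of pore-lining backbone beads. A 1.1 nm sphere suits BK, but tune size and force constant in short runs until just your cavity dries. Use backbone restraints near 1 kJ/mol/nm² in wet and dry systems alike, and confirm that the sphere stays aligned.

Keep your replicas for all four conditions. Tally water, headgroups, tails and individual lipids, and give the POPG effect separately for wet and dry pores. Support for this comes from one channel, so compare your hydration with atomistic MthK. Forced drying will not reveal how often MthK dewets.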